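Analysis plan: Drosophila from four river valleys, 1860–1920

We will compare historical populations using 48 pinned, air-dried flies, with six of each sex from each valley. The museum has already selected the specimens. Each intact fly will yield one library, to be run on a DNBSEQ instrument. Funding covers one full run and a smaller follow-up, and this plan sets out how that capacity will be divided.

Most follow-up capacity will be held for females. Budgeting by tissue mass would hold it for males, yet a 1 mg male can give a good genome at this age. Preservation appears to matter more, possibly because bigger bodies decay longer before drying. Changing the sequencer cannot repair that damage.

Expected weak libraries equal specimen count times weak fraction, summed over sexes. We allow 24 × (1/3 to 1/2) for females and a precautionary 24 × 0.1 for males. That gives roughly 10 to 14, about four fifths of them female.

A shallow pass will update the allocation using insert length, mapped fraction and duplication. Finished genomes under 10× depth or 80% breadth will receive more reads if unique molecules remain. Any still weak will contribute one allele per site, the most frequent base.

Support for the sex difference is limited and varies among laboratories. We will therefore verify sex from X-to-autosome depth and compare autosomal quality between sexes within each collection before committing the follow-up run.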